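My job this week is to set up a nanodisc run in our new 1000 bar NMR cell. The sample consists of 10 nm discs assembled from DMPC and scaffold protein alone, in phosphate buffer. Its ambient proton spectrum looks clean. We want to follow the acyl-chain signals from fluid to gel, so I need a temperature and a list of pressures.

I'll run at 33 °C and plan from the ordinary DMPC phase behavior. With a melting point near 25 °C and a slope of about 60 bar/°C, the midpoint should be 60 × (33 − 25), or roughly 480 bar. That leaves room on both sides.

I would distrust this estimate if a protein were embedded in the bilayer. Even one small barrel can hold off gelation by about 600–650 bar, comparable to 10 °C of warming, and simulations suggest that it keeps its two closest lipid shells disordered. These discs contain only lipid and the scaffold around the rim, however. The pure-lipid diagram works reasonably for such discs, so there is no offset to add.

I'll take a proton spectrum every 100 bar up to the limit, allowing 15 minutes for equilibration each time, and plot the acyl-chain intensity. Points well below the sigmoidal inflection will count as fluid, and those well above it as gel. A repeat at 35 °C should move the inflection up by a little over 100 bar.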